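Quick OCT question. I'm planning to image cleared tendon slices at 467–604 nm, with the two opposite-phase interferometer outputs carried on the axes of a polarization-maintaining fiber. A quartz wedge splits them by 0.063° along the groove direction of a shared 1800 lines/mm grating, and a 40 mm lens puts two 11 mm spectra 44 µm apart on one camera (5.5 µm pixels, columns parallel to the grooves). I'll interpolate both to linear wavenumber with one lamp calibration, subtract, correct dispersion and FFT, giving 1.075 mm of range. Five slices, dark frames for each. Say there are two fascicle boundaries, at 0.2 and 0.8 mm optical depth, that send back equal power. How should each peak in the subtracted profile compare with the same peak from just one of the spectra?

Sharing one calibration requires both spectra to put each wavelength in the same column, since a mismatch would spoil the subtraction increasingly with depth. Your split runs along the grooves, though, so it affects dispersion only at second order. At 1.1 mrad, the shift is roughly 0.0003 nm, against about 0.07 nm per pixel. That gives only about 0.01 radian of phase error at 0.8 mm, so the fringes remain opposite and add on subtraction. Roll-off weakens the deeper peak equally in the single and subtracted profiles. With the channels balanced, both peaks should have twice their single-spectrum amplitude, a gain of about 6 dB at each depth.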